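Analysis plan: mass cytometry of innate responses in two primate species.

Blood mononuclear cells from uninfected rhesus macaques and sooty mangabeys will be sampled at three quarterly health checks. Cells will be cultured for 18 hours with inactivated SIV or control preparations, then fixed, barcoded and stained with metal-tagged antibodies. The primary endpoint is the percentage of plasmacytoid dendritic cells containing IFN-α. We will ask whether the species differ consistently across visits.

Intracellular signal represents cytokine retained after secretion stops, whether the antibody carries a metal or a fluorophore. SIV-induced IFN-α expression is already high at 2 hours and wanes earlier in mangabeys. A late block could thus exaggerate the species difference at every visit, and barcoding would not correct it.

Primary samples will accordingly receive 10 µg/mL brefeldin A 2 hours after stimulation. Blood will be processed immediately, with collection-to-stimulation times matched and recorded, because a wait of a few hours may blunt mangabey responses. Each animal's positive percentage will be reported beside its unstimulated, microvesicle and CL097 controls.

Support for the exact timing is limited, so the first draw will also be divided among 2-, 4- and 8-hour blocks. Unblocked aliquots will provide IFN-α mRNA at 2, 4, 8 and 18 hours, expressed as the stimulated-to-unstimulated ratio after reference-gene normalization. Weak protein signal despite strong early transcription will trigger a review of block timing before any inference of deficiency. Magnitude and duration will be presented as separate outcomes, since an overnight endpoint blends them.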